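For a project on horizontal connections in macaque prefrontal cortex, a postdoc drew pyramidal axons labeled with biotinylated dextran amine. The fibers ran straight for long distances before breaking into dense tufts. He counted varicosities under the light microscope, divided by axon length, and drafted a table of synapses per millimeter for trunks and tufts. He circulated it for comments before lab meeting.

Your table currently measures varicosities per millimeter. It captures the sparser beading of trunks but assumes each bead is equally likely to be synaptic. In superficial pyramidal axons of cat V1, nearly half the swellings linking clusters house mitochondria without vesicles, so counts there are multiplied by about 0.55, against about 1 within clusters. Those factors need recalibrating for your species, area and tracer. Sample trunk and tuft varicosities across sizes and cells, determine by serial electron microscopy what proportion of each forms synapses, and multiply each density by its own proportion.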